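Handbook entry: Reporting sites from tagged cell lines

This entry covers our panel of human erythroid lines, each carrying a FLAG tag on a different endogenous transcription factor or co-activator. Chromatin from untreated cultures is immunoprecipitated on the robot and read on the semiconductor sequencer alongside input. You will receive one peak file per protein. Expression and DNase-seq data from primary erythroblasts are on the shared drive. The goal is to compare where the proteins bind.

Most people first compare everything passing a 1% false discovery rate. However, a quarter or more of those peaks may be inaccessible, mostly distal calls that rarely validate.

1. Confirm that each protein occupies open DNA, because pioneers and heterochromatin proteins must be exempted.
2. Load the erythroblast DNase regions, since a close relative can supply the map.
3. Keep only peaks whose best 250 bp overlaps those regions. Treat all eligible proteins identically so that comparisons are fair.
4. Archive the remainder and spot-check it by ChIP-qPCR, because some real sites will be lost.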